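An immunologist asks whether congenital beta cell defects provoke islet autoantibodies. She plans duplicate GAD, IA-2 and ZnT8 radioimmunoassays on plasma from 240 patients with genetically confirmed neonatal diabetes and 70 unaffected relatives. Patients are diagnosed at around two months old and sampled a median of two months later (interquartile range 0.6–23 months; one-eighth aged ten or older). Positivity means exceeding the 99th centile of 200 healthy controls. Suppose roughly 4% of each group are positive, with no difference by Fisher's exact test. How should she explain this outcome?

She should conclude that these congenital beta cell defects do not, by themselves, commonly provoke islet autoantibodies. About 4% is essentially background. Three assays, each with a cut-off at the 99th centile, will label roughly 3% of healthy people positive for at least one antibody, and the unaffected relatives show the same rate as the patients.

Could antibodies have appeared and then faded before sampling? For that to hide a response, most patients would need to have been sampled long after diagnosis, because these antibodies generally decline over years. Here half were sampled within two months and three-quarters within about two years. Only about 30 patients were aged ten or older. Even if all of them were negative and she excluded them, roughly ten positives among the remaining 210 would give just under 5%, which changes nothing.

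The study cannot exclude an excess of a few percentage points, but the prevalence is far below the roughly 90% typical of newly diagnosed type 1 diabetes. The outcome fits a genetic failure of insulin secretion without a secondary autoantibody response.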